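A sequence that splices just like a published neutral insert is easily written off as inactive. Yet the neutral insert may contain an overlooked motif that suppresses a splice site, one of the points where RNA is cut and rejoined. A real suppressor then merely ties with it.

Similarly, the compound PIR3.5 is meant to reveal the background toxicity of the kinase inhibitor IPA-3. In certain leukaemia cells it kills more than the inhibitor does, for unknown reasons, so subtracting it gives nonsense. Both controls produce the very effect being sought.

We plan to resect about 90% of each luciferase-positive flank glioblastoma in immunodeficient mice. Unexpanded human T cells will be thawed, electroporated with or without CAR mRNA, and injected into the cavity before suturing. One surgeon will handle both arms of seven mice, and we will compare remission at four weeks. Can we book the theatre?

This plan also trusts a biologically active preparation to mark zero, so anything it does is deducted from the treatment. Mock cells correspond to the insert and to PIR3.5, and a tie could condemn a good CAR.

Such cells can clear roughly 80–100% of these tumours, although the estimate is loose and the cause unresolved. Four-week remission can hardly be bettered. Unlike a bad insert, mock cells cannot simply be replaced, because they isolate the CAR's contribution. Revise before booking:

1. Make change in log bioluminescence during days 2–8 the primary endpoint, imaging postoperatively and every two days.
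2. Consider expanding cells for five days to reduce background remission.
3. Add saline and irrelevant-CAR arms, and require early separation from both T cell controls.
4. Pilot each donor to verify the window, especially with unexpanded cells or single doses.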